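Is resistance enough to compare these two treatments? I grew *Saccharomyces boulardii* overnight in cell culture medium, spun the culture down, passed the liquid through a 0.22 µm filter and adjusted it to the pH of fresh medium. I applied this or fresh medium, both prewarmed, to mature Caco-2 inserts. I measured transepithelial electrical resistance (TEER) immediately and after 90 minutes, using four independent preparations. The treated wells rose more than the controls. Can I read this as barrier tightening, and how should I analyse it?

Yes, TEER suits this experiment, and a reproducible rise over your controls supports tightening.

The time to distrust such a rise is when live yeast are sitting on the monolayer. They tend to push resistance up for roughly six hours, perhaps because they settle and multiply there, and this can conceal opening junctions. That situation calls for tracer flux. Your 0.22 µm filter removed the yeast cells, so the concern does not apply. You have also matched pH and temperature, both of which can shift the reading.

Go ahead with the ordinary analysis. Subtract the resistance of a blank insert from each reading, then multiply by membrane area to obtain Ω·cm². For each insert, calculate 100 × TEER at 90 minutes / TEER immediately after addition. Average any replicate inserts within a preparation, and compare treated and control values across your four preparations, pairing them by run. Report the difference with its confidence interval.

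If the difference holds, you can say that the conditioned medium tightened the barrier to ions over 90 minutes.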